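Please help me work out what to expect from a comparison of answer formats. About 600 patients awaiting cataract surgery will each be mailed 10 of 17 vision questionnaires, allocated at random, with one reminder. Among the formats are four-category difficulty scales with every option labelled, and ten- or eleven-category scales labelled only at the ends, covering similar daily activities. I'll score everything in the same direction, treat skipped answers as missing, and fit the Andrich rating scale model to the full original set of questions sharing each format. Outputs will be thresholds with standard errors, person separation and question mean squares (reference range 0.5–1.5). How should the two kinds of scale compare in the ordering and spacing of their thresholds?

I start from what an Andrich threshold means: it is the point where two adjacent categories are equally probable. Thresholds are ordered when every category is the likeliest answer somewhere along the trait. Patients can readily distinguish four labelled levels of difficulty. They are much less able to distinguish an unlabelled six from a seven, and tend to favour the ends and the middle, leaving some categories never the likeliest choice.

Could poorly fitting questions create disorder that I would wrongly blame on the format? The thresholds are shared, and the original questions are all retained, so some distortion is possible. But both formats cover similar activities, and each estimate pools many questions. Reversing thresholds a logit or more apart would take severe, widespread misfit, which should show in the mean squares. A few questions above 1.5 might flip an already close pair on a long scale, but that closeness is itself the format's weakness. Refitting without them is unlikely to change the contrast.

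I also wonder about sparse categories. Each questionnaire goes to about 350 people, giving roughly 180 to 250 replies if half to 70% respond. Pooled across questions, that should be ample for three thresholds and adequate for the overall pattern among nine or ten. Individual small reversals may lie within their standard errors, so I wouldn't interpret each one.

I expect the four-category scales to give three ordered, well-separated and fairly evenly spaced thresholds, roughly one to three logits apart. The end-labelled scales should give crowded, uneven thresholds, often only a few tenths of a logit apart, with several reversals among the interior categories. Some crowding follows simply from having more categories, so the disorder is the more telling sign that patients aren't using them all distinctly. Person separation may still be respectable for the long scales, but I expect little gain from their extra options.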